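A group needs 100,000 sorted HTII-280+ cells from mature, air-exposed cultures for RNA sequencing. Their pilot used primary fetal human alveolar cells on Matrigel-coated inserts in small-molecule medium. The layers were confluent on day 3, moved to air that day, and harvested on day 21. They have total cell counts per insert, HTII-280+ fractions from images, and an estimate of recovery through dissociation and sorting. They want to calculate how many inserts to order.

The day 3 airlift probably lowered the pilot's yield. Type II cells accumulate after confluence, and submersion favors that accumulation.

An insert with N cells, type II fraction f, and recovery r supplies N × f × r cells. The order is therefore 100,000 / (N × f × r), rounded up, and a depressed f inflates it.

First repeat the pilot with 14 days submerged to build the population and seven days in air to mature it. The gain is uncertain, so include early-lifted inserts of equal age. Then calculate the order from the new counts.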